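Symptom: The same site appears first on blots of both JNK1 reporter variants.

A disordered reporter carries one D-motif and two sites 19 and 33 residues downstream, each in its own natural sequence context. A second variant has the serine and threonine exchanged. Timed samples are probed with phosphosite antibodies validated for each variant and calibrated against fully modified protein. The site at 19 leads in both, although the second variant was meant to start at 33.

Likely cause: The leading site has more favourable flanks. JNK1 generally prefers serine to threonine, but neighbouring residues can outweigh that preference. Proximity looks like the explanation, yet it contributes little between roughly 13 and 43 residues downstream, so adjusting the linker is unlikely to help.

Remedy: Return to the original reporter and exchange the two acceptors together with their flanks, placing the fast sequence at 33. This also preserves the local antibody epitopes. Alternatively, equalise the flanks and put serine at the intended early site, provided your detection can still distinguish the sites. Retain the proline after each acceptor. Do not slow a site by moving it ahead of the D-motif, where it may never finish reacting.

Verification: Convert unsaturated band signals to occupancy, fit p(t) = 1 − exp(−kt), and compare k_fast/k_slow between constructs. Both sites should approach completion. Reports from different labs are mixed, so confirm that the lead travels with the transplanted sequence. If it remains at 19, move the D-motif alone to test for a position effect in your reporter.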